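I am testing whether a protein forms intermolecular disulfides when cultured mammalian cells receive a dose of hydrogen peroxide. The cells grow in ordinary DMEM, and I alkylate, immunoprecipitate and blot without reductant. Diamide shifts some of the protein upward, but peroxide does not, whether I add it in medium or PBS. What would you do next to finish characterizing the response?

Culture the cells beforehand in low-glucose DMEM (5.6 mM), then add peroxide in that same formulation. Ordinary DMEM often contains 25 mM, which may help cells reduce disulfides as fast as they arise. Your PBS test left that growth history unchanged. For tagged p53 in HEK293T cells, lowering glucose can turn a nearly absent signal into one resembling diamide's. Evidence is limited and proteins differ, so compare both media, each with untreated controls, after overnight and multiday adaptation. Look for upper bands that vanish upon reduction.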